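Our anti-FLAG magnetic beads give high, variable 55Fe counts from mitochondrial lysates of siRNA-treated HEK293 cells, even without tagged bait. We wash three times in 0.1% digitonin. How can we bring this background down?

The likeliest cause is aggregated iron or ferritin sticking to the beads, which gentle washes won't remove. I'd make these changes in order.

1. Spin lysates at 20,000 g for 15 minutes, or ideally 100,000 g for 30, then preclear with control beads.
2. Wash five times with 150 to 300 mM NaCl in your digitonin buffer, changing tubes for the last wash.
3. Elute with 150 µg/mL 3xFLAG peptide and count only the eluate.
4. Label with 55Fe-transferrin, and rinse cells with 1 mM EDTA before fractionation.

Compare beads and eluate from untagged lysate first. If the eluate is clean, peptide elution is enough; if background persists, try anti-FLAG agarose. Keep an untagged control for every siRNA. Depleting core Fe-S factors such as ISCU loads mitochondria with iron and can, though not always, raise background. If those controls confirm it, consider depleting your complex's cluster-ligating subunits instead.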